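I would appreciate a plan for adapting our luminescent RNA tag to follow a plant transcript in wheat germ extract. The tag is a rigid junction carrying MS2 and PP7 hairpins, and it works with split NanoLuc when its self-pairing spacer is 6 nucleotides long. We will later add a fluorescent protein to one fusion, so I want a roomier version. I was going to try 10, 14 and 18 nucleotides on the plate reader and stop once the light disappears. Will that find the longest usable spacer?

It will probably stop you in a dark interval with usable spacers beyond it. Extending a rigid helix rotates one hairpin relative to the other. A half turn can abolish the light, while a full turn restores part of it despite the greater distance.

1. Fold every complete tag and count the base pairs added between the hairpins relative to your working design. Start from half the added nucleotides, since your spacer forms both strands. Counting each nucleotide as a step would double your estimates.

2. Allow 33 degrees and 0.28 nm for each added pair. Your 14 and 18 add four and six pairs, or about 130 and 200 degrees, so both may be dark. A 28 adds eleven pairs, or about 360 degrees and 3.1 nm.

3. Rank by closeness to a whole turn, and only then by distance. The 28 should beat the 18, though it will probably trail the original.

4. Make spacers from 6 to 30 nucleotides in increments of two, and measure them all. Returning light supports rotation as the cause. You need this check because junctions shift the angles and the rule was inferred from one scaffold family. Examine dark tags for misfolding too.

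5. Try both hairpin orders before touching stems or linkers. Order can decide whether there is any signal, whereas stem changes and longer linkers are likely to gain little.

6. Screen neighboring spacers again after adding the fluorescent protein, as a bulkier fusion can prefer a slightly different length.

Use low-affinity SmBiT and express each reading as fold change over extract containing reporter but no tagged RNA. Single hairpins and a binding-defective mutant should remain dark, and a flexible tag provides a benchmark. Titrate the RNA and compare equal amounts, since too much puts the two halves on separate transcripts.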